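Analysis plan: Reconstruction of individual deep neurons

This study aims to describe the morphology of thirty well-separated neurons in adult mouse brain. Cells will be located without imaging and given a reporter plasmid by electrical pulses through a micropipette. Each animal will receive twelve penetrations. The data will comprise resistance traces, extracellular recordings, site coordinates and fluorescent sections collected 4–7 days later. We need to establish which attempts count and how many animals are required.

The primary yield measure will be labelled neurons per penetration. Contact counts cannot substitute for it, because pipettes holding saline or ACSF can find cells normally while producing no labelling.

All sessions will therefore use an internal solution of potassium gluconate (125 mM), NaCl (10 mM), HEPES (20 mM), Mg-ATP (3 mM) and Na-GTP (0.4 mM), adjusted to pH 7.3 and 290 mOsm, with 50–300 ng/µl plasmid.

Advancement will end at an 8–10% resistance rise. A contact will qualify for electroporation only if it spikes, either spontaneously or after single 2–5 ms injections of 10–200 nA. Rejected penetrations will remain in the denominator.

Animal numbers equal cells needed ÷ (penetrations per animal × yield × usable fraction). Provisional values give 30 ÷ (12 × 0.16 × 0.7), or 23 mice, plus three pilots.

Because the supporting evidence is confined to one laboratory's cortical work, we will process the pilots first, match cells to logged coordinates and revise both rates. Blank sections despite good contacts will prompt checks of solution and plasmid. Clusters will prompt a lower voltage.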